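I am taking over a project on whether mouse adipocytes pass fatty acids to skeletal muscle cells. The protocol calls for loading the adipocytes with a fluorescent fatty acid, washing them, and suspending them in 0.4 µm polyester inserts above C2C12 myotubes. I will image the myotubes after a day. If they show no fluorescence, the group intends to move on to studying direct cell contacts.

A blank insert result can coexist with label transfer through conditioned medium. This happens with neutrophil donors and dormant colorectal cancer cells, on qualitative evidence and for reasons still unclear. Whether adipocytes and myotubes behave that way is something I must check myself.

My most important addition is therefore unfiltered medium from labeled adipocytes. I will apply half a batch untouched and half after passage through 0.4 µm polyester, keeping volume and duration equal. Parallel myotubes will receive the last adipocyte wash and probe-only medium before and after filtration.

Staining from the wash would send me back to fix carryover. Losing probe-only signal would suggest sticking or aggregates, while losing only donor signal would mean that the filter catches something labeled. If filtration makes no difference, I will examine dose and timing. Damaged adipocytes or leaking dye could also brighten the myotubes, so I need a viability measurement and confirmation with isotope-labeled fatty acid.

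I will hold off on the contact project until I have read the unfiltered medium against these controls.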